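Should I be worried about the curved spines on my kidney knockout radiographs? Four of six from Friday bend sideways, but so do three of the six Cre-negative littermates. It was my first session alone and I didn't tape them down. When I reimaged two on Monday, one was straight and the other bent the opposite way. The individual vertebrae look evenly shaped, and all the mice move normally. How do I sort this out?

Probably not. This looks like positioning. The curves turn up about equally in both genotypes, the vertebrae are evenly shaped, and a structural curve wouldn't vanish or switch sides over a weekend. An anesthetized mouse simply stays in whatever bend it was put down in.

One session with consistent positioning should settle it:

- Anesthetize deeply enough for the muscles to relax, typically with 1.5 to 2% isoflurane for maintenance, and keep the mouse warm.
- Lay it prone, with the nose cone in line with the body so that it doesn't pull the head sideways.
- Draw gently on the tail base to straighten the trunk, then let go so that you aren't masking a real curve.
- Tape the limbs symmetrically with paper tape, then the tail, leaving the chest free.
- Check the first image before waking the mouse. The ribs and the two sides of the pelvis should mirror each other, and if they don't, the animal is rotated and needs resetting.

A straight line drawn on the bed or a sheet of paper under the mouse makes it much easier to align the nose, spine and tail base. If you need Friday's images for body or spine length, repeat all twelve, because a bend shortens a straight-line measurement. Otherwise, fold the check into your next scheduled session.

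For any mouse that still looks curved, lift it off, reposition it and image it again. I'd only pursue a curve that comes back at the same level and in the same direction. In that case, have someone blind to genotype measure the Cobb angle, add a lateral view, and use microCT to look for wedged or rotated vertebrae. If they lie straight, as I expect, note Friday's curves as a positioning artifact and carry on.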